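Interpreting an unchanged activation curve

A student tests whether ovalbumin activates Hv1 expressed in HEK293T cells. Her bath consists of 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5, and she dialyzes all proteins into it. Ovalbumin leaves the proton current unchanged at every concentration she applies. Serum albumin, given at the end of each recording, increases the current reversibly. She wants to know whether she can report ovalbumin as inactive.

A negative result with Hv1 is doubtful when the external solution contains EGTA or EDTA. In HEK293T cells, these chelators lower the half-activation voltage by some 40 mV on their own and can leave an activator nothing to add. This student's bath contains neither, and her proteins are in the same solution. The response to serum albumin also shows that the channels had room to respond. The ordinary analysis applies.

She should convert each current to conductance with G = I/(V − Vrev), where Vrev is the reversal potential, and fit a Boltzmann curve before and during ovalbumin application. Subtracting the two midpoints gives one shift for each cell. She then reports the mean shift with its confidence interval, alongside the positive control.

If that interval is narrow and includes zero, she can state that ovalbumin caused no detectable activation over the concentrations tested. There is no need to repeat the series in another bath, and with no effect to explain, zinc-site mutants would add nothing to this conclusion.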